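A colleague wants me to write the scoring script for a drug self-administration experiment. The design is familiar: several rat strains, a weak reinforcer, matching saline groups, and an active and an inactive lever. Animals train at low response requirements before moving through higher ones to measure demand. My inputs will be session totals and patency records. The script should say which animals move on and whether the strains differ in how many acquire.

A single pass-or-drop filter after training is tempting, but it would confuse slow discrimination with absent reinforcement and could widen the strain difference artificially. When drug costs little, an animal may have no need to choose levers carefully.

After removing catheter failures, I need three outcomes. Low intake means non-acquirer. High intake with at least a twofold active-lever preference means acquirer. High intake without it means pending, and pending animals must move on too.

I won't hard-code "high." The script will compute mean + t × SD/√n from each strain's n saline animals over the same moving three sessions, taking t for a 95% interval with n − 1 degrees of freedom.

During a prespecified stretch of escalation, it will test preference alone, because consumption declines with cost. Pending animals that pass become late acquirers and enter the demand analysis. The remainder become non-acquirers.

The rule has had little validation, so I'll output everything both ways. If my colleague really cares about speed of acquisition, the early count answers that.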